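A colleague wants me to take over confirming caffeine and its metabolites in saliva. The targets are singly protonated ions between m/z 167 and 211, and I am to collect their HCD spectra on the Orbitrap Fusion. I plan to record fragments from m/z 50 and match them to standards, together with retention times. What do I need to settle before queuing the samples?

First I compare my heaviest precursor with five times the scan start: 211 is below 250. A Fusion can lose fragment intensity above roughly that boundary, although the evidence is modest and laboratories do not all agree. With heavier precursors, I would check by alternating starts of 50 and 85 on a standard near m/z 400.

My singly charged targets cannot give fragments above 250, so the problem does not arise. Moving to 85 would only cost me small fragments. I am queuing the samples with the start at 50.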